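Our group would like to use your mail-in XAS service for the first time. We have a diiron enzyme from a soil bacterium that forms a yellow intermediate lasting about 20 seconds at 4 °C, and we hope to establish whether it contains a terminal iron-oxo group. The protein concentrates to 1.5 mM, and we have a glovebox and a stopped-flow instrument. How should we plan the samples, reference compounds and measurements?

I'd pair iron K-edge XAS with Mössbauer on matched samples, because you need the intermediate's fraction to interpret the averaged spectrum.

1. Use stopped-flow to find the time of maximum yield. A 20-second lifetime usually permits hand mixing and rapid freezing, but use freeze-quench if it peaks within a few seconds.
2. Aim for at least 70% intermediate and 1.5 to 2 mM iron after mixing, with about 20% glycerol. If oxygen is the oxidant, check that enough dissolves.
3. Prepare duplicate intermediate samples, plus starting enzyme, decayed product and buffer. Budget roughly 100 to 200 µL each, confirm the cell design with us, and ship in a dry shipper. Mössbauer needs about 400 µL of iron-57-enriched protein.
4. Include an authenticated terminal iron(IV)-oxo complex and oxo-bridged and hydroxo-bridged diiron references.
5. Request fluorescence detection at 10 to 20 K, simultaneous foil calibration and EXAFS to about k = 14 Å⁻¹. Ask for quick repeat edge scans first to set a safe exposure per spot.

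A terminal oxo should give a strong pre-edge and an iron-oxygen distance near 1.65 Å, versus about 1.8 Å for a typical bridge. Short, uneven bridges in a closed bis-μ-oxo core may give an equally strong pre-edge without a terminal oxo, so distances matter most. An iron-iron distance above about 3.2 Å and similar Mössbauer isomer shifts for both irons argue against that alternative. If yield is low or only one iron carries the oxo, resonance Raman with oxygen-18 may be more decisive.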